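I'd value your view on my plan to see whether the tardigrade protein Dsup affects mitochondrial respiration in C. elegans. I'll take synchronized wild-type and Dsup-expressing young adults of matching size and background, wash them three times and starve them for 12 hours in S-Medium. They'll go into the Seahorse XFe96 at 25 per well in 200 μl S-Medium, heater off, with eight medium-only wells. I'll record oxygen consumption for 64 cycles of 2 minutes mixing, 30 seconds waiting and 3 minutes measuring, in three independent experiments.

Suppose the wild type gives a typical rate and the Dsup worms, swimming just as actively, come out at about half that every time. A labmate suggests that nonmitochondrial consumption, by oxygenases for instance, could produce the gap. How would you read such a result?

If I imagine this conclusion proving wrong, I look first at what the medium-only wells cannot see, which is oxygen consumed inside the worms by something other than the respiratory chain. Oxygenases do contribute, but to explain the gap they would have to account for at least half of wild-type consumption, and Dsup would have to abolish nearly all of it. I would put their share at roughly 10 to 30%. With a typical wild-type rate, even complete loss falls short, and I see no reason a chromatin-binding protein would cause that.

Next I wonder whether the wells hold different amounts of respiring material. Residual bacteria should contribute little after three washes and shared handling. Starved adults retain embryos, so the strains could diverge over the 12 hours plus nearly six hours of recording. But they start matched in stage and size, and a twofold difference in living tissue should be conspicuous. Equally active swimming also argues against dead or sluggish Dsup worms. A look at the wells afterward would cover this.

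I would therefore read the result as substantially lower mitochondrial respiration in the Dsup worms under these starved conditions, with nonmitochondrial consumption explaining a minor part at most. A final sodium azide injection would estimate that part, and I expect most of the gap to lie in the azide-sensitive rate. The result would not yet tell me whether the worms have fewer mitochondria, lower ATP demand or tighter coupling.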